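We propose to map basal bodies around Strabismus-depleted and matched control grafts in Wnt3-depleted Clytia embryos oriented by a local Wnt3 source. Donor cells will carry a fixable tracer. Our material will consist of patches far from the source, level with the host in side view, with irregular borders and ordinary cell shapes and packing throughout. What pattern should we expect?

Mistaking donor cells for host cells would be the usual concern, but your tracer separates them. I also considered whether inserting tissue could itself produce the response, since a delivery's physical effects are easily attributed to its contents. In Clytia, a graft can become an aboral pole and turn distant cells without a candidate knockdown, probably through strain or altered adhesion.

That requires incomplete integration, seen as a protrusion, a rosette or a smooth border ringed by elongated cells. Your patches have none of these features, and side views would reveal a bulge. They also lie away from the Wnt3 source, where reversal would be masked.

Read the maps as planned. The precedent is slim, but expect normal oral and lateral neighbours, with polarity detouring around the patch and reversing on its aboral side. If the controls lack that pattern, attribute it to Strabismus depletion.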